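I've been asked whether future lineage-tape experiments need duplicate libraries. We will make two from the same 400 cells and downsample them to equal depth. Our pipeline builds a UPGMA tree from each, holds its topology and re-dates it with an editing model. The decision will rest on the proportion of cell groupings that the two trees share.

Unequal depth is the obvious worry, but downsampling removes it.

What catches my eye is the locked structure, since errors in anything locked tend to leak into whatever is fitted afterwards. Re-dating a UPGMA topology can more than double inferred growth, probably because wrongly grouped cells force early divisions. For a growth rate I would want joint inference or plain rescaling, an estimated sampling fraction and a check against cell counts.

But that leak reaches my answer only if I use dates or rates. Our dates may well be distorted, yet changing branch lengths cannot move a cell between groups. I'll run the pipeline unchanged, list the groupings in each tree and base the decision on the proportion shared.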